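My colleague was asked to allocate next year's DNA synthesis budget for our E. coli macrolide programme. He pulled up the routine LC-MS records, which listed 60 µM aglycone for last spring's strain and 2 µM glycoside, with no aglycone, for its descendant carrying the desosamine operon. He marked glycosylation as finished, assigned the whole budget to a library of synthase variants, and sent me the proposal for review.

Only about one-thirtieth of the molar output survived the arrival of the sugar operon. Converting all of that remnant does not establish that sugar supply is sufficient. Before ordering anything, regrow both strains together and divide the descendant's glycoside plus aglycone by the ancestor's aglycone. If the fraction stays small, fund removal of the competing TDP-sugar routes (rmlC, wecDE and vioAB) first, preserving rmlA and rmlB. This can yield upwards of tenfold, far beyond modest synthase tuning. Gains may differ between systems, so measure ours before committing the remaining money.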